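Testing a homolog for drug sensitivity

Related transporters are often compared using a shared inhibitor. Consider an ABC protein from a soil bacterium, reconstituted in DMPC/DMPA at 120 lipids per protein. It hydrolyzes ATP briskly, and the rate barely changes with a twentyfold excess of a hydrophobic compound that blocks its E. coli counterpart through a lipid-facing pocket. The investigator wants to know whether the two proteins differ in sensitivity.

Calling the homolog insensitive would attribute to the protein what may be an effect of its lipids. Near-control activity is the expected outcome here even for a sensitive transporter. For inhibitors that travel through the bilayer, the dose required in DMPC/DMPA can be about thirty times that in POPE/POPG. Poor penetration is a possible cause, although neither the mechanism nor the generality of the effect is established.

A fair test places each protein in both DMPC/DMPA and native-like POPE/POPG (4:1), always at 120 lipids per protein. Verify basal activity, then measure ATP hydrolysis from equimolar inhibitor to a 300-fold excess or beyond. Use a fixed preincubation, initially one hour at room temperature, and a separate solvent control for each preparation.

Interpret the highest doses cautiously. The inhibitor's maximum share of the membrane is its molar amount divided by that of inhibitor plus lipid, here 300/420, or 71%. Such loading may inhibit by disturbing the bilayer. Compare the proteins in lipids where the known target responds to a low dose. Only there does a flat curve suggest an insensitive homolog.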